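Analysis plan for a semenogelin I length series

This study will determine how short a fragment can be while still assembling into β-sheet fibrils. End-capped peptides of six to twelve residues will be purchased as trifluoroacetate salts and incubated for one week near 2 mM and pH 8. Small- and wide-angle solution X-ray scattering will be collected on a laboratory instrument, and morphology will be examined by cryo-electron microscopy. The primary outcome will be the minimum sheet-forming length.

Secondary structure will be assigned by amide I infrared. Fragments of about 7–9 residues in this family can form β-sheet fibrils with a peak near 6 Å and none apparent at 4.8 Å. Scoring by the strand reflection alone could therefore overestimate the primary outcome by about three residues.

1. Every peptide will be exchanged into its chloride salt, because trifluoroacetate obscures the amide I region.

2. Each will be incubated as a single D₂O preparation and split for infrared and wide-angle scattering on the same day. This matches concentration, acidity, counterion and age, so that the two measurements describe the same material. We will confirm that aggregates are in the beam.

3. Fibrils will be established by microscopy and small-angle scattering, neither of which will be used to assign secondary structure. Cross-sections will be estimated as πab from the semiaxes of an elliptical cylinder fit.

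4. After buffer subtraction, a strong, narrow infrared band near 1620 cm⁻¹ will be scored as β-sheet, even with accompanying signals at 1640–1660 cm⁻¹. We will also examine 1630–1635 cm⁻¹, where less extended sheets can absorb.

5. Wide-angle peak positions will be converted using d = 2π/q. A 4.8 Å reflection will count as good evidence of β-structure, but its absence will not override infrared. If it appears in the split sample after being absent in a preliminary run, we will suspect preparation differences or weak signal in that run.

6. A 6 Å peak will be attributed only tentatively to sheet stacking, since another lattice spacing or a coexisting crystalline form could produce it. Bundling, phase separation and larger cross-sections will be noted as support for altered packing, without being used to assign the peak.

Samples with fibrils and the band but no strand peak will be reported as β-sheet fibrils with no detectable 4.8 Å reflection. The shortest peptide with both fibrils and the band will define the minimum length.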